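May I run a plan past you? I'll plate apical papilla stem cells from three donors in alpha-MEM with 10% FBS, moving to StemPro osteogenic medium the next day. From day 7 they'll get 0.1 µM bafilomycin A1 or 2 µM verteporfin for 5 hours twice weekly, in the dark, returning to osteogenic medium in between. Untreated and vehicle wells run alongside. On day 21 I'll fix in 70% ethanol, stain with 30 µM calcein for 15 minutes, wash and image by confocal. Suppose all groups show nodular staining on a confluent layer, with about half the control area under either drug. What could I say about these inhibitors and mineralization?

Calcein binds calcium mineral, which ethanol fixation preserves. At 30 µM, each millilitre supplies 30 nmol of dye, whereas a well could hold up to micromoles of deposited calcium. The dye therefore labels accessible surfaces, which suits a measurement of area, though not of mass. Any dye depletion would affect the heavily mineralized controls most and would narrow the difference.

One concern is that drug-killed cells could calcify and mimic osteogenic mineral. A hundred thousand cells occupy roughly 0.2 µL and contain around a nanomole of calcium or less, against roughly 2,000 nmol in each millilitre of medium, so released calcium is negligible. Debris can nucleate mineral, but that would add staining to the treated wells, where less is seen. Nodules on a confluent layer also argue against extensive death, although a nuclear count would be needed to exclude a more modest fall in cell number.

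A second concern is what the pulses actually inhibit. Four treatments total about 20 hours out of 336, or 6% of the treatment period, but bafilomycin binds tightly and its effect may outlast the wash. The doses are conventional, and darkness limits verteporfin phototoxicity. Even so, bafilomycin blocks V-ATPase-dependent acidification generally, and verteporfin also inhibits YAP–TEAD signalling at about this concentration. These actions limit the mechanistic claim without undermining the measured reduction.

Provided that vehicle and untreated wells agree, the supported statement is that intermittent treatment with either inhibitor from day 7 roughly halves the mineralized area formed by these cells at day 21, without abolishing nodule formation. Agreement between two drugs that interfere with autophagy at different steps is consistent with autophagy contributing to mineralization. Establishing that mechanism would take a flux measurement and a genetic test, such as ATG5 or ATG7 knockdown.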